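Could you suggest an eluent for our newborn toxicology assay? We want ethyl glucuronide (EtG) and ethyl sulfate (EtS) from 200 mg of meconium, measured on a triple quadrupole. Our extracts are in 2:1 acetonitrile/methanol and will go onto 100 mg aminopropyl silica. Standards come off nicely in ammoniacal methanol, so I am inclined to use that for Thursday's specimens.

With real specimens, ammoniacal methanol will bring off meconium interferences too, so switch to acetonitrile. After loading, rinsing with methanol and drying, collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. EtG and the interferences stay behind. Only then wash the interferences away with 1% formic acid in methanol, followed by methanol. Dry again, and collect EtG with 3% formic acid in methanol. Use 1 mL each time, and evaporate the two eluates separately. Before Thursday, assay every fraction from spiked meconium, since your sorbent brand may behave differently.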